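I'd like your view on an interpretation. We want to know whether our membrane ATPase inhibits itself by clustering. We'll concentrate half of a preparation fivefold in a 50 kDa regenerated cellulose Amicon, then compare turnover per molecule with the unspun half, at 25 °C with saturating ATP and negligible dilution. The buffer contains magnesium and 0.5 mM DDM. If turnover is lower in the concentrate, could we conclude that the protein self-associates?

Your high and low conditions differ by a pass over a filter as well as by protein concentration. A filter may enrich other ingredients to an extent that its rating doesn't reveal, and their effects then travel with the variable you meant to test. In your device, expect free DDM to reach roughly 1.6 mM. Extra detergent can alter activity, for instance by stripping lipids, so a fall could be mistaken for clustering. That result alone wouldn't establish it.

You can't work out the enrichment by setting micelle mass against cutoff. It depends on the device and the starting concentration, and the cause is unknown. Dilute DDM builds up in your Amicon and in 30 kDa polyethersulfone, while a 50 kDa polyethersulfone Vivaspin lets it through.

Spin buffer alone in the same way, and assay feed, retentate and filtrate. Measure DDM in the real concentrate too, allowing for the bound share. Then bring the unspun half to the same free DDM concentration, and incubate both equally before comparing turnover.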